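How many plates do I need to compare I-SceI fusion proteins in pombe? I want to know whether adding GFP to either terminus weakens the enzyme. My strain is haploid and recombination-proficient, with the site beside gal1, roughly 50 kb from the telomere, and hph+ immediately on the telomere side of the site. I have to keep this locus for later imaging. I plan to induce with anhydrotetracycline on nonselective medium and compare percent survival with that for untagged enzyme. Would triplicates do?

Change what you score before worrying about replicates. At that locus nearly every cell survives efficient cutting, so untagged enzyme and a completely dead fusion will both give full plates.

Survivors lose about 20 kb inward from the break and join a DUF999 repeat to another copy. This is the likely source of the rescue, though whether the chromosome gains a new end or keeps its own by annealing between flanking repeats is unsettled. It needs no supplied donor or telomere repeats.

Since you must keep the locus, score loss of your hph+ marker.

1. Confirm from your map that hph+ really is immediately distal to the cut. A marker beyond the distal repeat could be retained and hide cutting.
2. Prepare strains with each fusion, with untagged enzyme, and with no enzyme.
3. Plate each with and without inducer, at a density that gives separate colonies. Leave hygromycin out, or you will kill the very cells you want to count.
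4. Once colonies have grown, replica-plate them onto 100 μg/ml hygromycin.
5. Divide the number of sensitive colonies by the total on the master plate. Compare this fraction with the no-enzyme control to see the background loss, and with the uninduced plates to see any leaky expression.
6. Measure cutting directly in samples taken early after induction, using a Southern blot or qPCR across the site normalized to an uncut locus. Calibrate marker loss against these measurements before ranking the fusions. If the untagged enzyme shows little cutting, check induction and repeat, because rejoined sites look uncut.

Anyone free to move the target can use the lys1 5′ UTR, where cutting greatly reduces survival, although about a quarter of cells can still form colonies. For your strain, run the triplicates and compare the fusions by calibrated hygromycin sensitivity.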